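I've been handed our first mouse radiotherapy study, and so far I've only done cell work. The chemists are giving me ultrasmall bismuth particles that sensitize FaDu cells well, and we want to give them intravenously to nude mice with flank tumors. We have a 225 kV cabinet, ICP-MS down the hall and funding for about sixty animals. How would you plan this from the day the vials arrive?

I'd spend about twenty mice learning the dose and timing, then forty on one efficacy study. Ultrasmall particles usually clear within hours, so irradiating at the wrong time is an easy way to miss a real effect. Get ethical approval and tail vein training arranged beforehand.

1. Check the vials first. Measure bismuth by ICP-MS, free bismuth by ultrafiltration, size in saline and serum, and endotoxin. Sterile-filter, confirm sensitization in your cabinet, and reserve one batch for everything.

2. Have a physicist verify the dose in your actual jig, with lead shielding the body. Keep the filtration consistent with your cell work, because enhancement depends on the spectrum.

3. Use six mice for tolerability, escalating in pairs through perhaps 25, 50 and 100 mg Bi/kg in 100 µL, guided by the chemists' data. Follow weight for two weeks, then check creatinine and kidney histology, since bismuth can be nephrotoxic.

4. Use twelve for biodistribution. Implant 2 million mycoplasma-free FaDu cells, allowing roughly one to two weeks for growth. Collect tumor, blood, skin, muscle, liver and kidneys from four mice each at 30 minutes, 2 hours and 24 hours. Choose a time when tumor bismuth is still high but blood and skin levels have fallen, since circulating particles can amplify the dose in healthy tissue too.

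5. Implant the remaining 42, expecting to enroll about 36. Randomize at 80 to 150 mm³ into vehicle (six), particles (six), radiation (twelve) and combination (twelve), since the last comparison matters most. Start with a single dose of about 8 Gy, aiming for delay without cures. Fractionation can wait for a follow-up.

6. Have one blinded person measure tumors three times weekly, recording weight and skin reactions. Prespecify time to quadrupling as the outcome, along with humane endpoints, including ulceration. Twelve per arm detects a difference of about 1.2 standard deviations.

If tumor bismuth is far below what worked in culture, pause and reformulate, or inject intratumorally for proof of principle. Save the biodistribution tails for ICP-MS too, because a missed injection looks just like poor uptake.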